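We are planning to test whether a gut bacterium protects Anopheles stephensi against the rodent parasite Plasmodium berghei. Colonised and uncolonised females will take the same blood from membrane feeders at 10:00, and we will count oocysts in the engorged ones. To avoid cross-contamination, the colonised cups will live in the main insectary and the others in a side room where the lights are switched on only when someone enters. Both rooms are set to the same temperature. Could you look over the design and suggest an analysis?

Give both groups the same lighting before you do anything else. In Anopheles coluzzii with P. falciparum, darkness from a few hours before feeding until the next morning increases prevalence and oocyst counts, despite the same feeding hour and similar meals. Your controls would be in the darker room, so a useless bacterium could appear protective. The evidence comes from one laboratory and does not cover your species or morning feeds, so treat that direction as an expectation to check.

1. Put all cups on one schedule. Keep them dark for three hours before the meal, feed under foil, and hold them in identical opaque containers for about 18 hours. Use the same 12:12 cycle at all other times, which means fitting a timer in the side room.
2. Place colonised and uncolonised cups in each room, using separate containers to prevent contamination. If each room holds only one group, no analysis can separate room from bacterium.
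3. Log temperature and humidity inside the containers, since enclosure can change both.
4. Measure the lighting effect in your own system. Divide one uncolonised cohort between dark and normally lit cups in one incubator and give them the same blood. Repeat over several feeds, and compare meal sizes in a subsample.
5. Analyse infection status as binomial and counts as negative binomial, with zero inflation if needed. Make colonisation and room fixed effects, and feed and cup random effects. For the check in step 4, use lighting as the fixed effect. Look at each feed individually as well.
6. Express protection as 100 × (1 − colonised/uncolonised) for both prevalence and mean count, because prevalence levels off in heavy infections. Report control infection alongside it. At least 50% prevalence and five oocysts per midgut is a useful guide, though it is borrowed from P. falciparum assays.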